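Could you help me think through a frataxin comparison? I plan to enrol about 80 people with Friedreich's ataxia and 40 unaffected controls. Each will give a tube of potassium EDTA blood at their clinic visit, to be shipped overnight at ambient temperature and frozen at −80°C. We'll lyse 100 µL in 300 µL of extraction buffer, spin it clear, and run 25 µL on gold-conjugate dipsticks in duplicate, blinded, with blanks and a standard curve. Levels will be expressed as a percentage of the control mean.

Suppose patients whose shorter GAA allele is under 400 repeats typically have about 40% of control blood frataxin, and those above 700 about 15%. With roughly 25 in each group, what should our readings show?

The expected values already describe blood frataxin, so the question is whether handling or measurement would distort them.

One consideration is that much of whole-blood frataxin sits in red cells, making the signal per microlitre depend partly on haematocrit. Their slow turnover would matter for a short treatment study, but this comparison concerns a lifelong genetic difference, which has had ample time to reach every circulating cell. Haematocrit typically varies by roughly 10% between people, while the groups differ about 2.7-fold. It should add scatter without erasing that gap.

Overnight shipping could also cost some protein. However, frataxin is a small, stable protein that stays inside cells until freezing and lysis, and any proportional loss shared with controls cancels on normalisation. Closing the gap would require over 60% extra loss specifically in the shorter-repeat group, which is implausible with common handling.

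Finally, the 15% samples will give the faintest lines, where background from a haemoglobin-rich lysate matters most. An uncorrected background equal to 5% of the control signal would move 40% and 15% to about 43% and 19%, leaving the conclusion intact. The planned blanks and standard curve should handle most of this and show whether both patients and controls fall within the usable range.

The readings should therefore average about 40% of the control mean for shorter alleles under 400 repeats and about 15% for those above 700, with controls at 100% by definition. Assuming a rough within-group standard deviation of 10 to 15 percentage points, 25 people per group gives a standard error of about 3 to 4 points on a 25-point difference. The groups should separate clearly, with some individual overlap, and the remaining 30 or so patients should mostly lie between them. The plan is sound as it stands.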